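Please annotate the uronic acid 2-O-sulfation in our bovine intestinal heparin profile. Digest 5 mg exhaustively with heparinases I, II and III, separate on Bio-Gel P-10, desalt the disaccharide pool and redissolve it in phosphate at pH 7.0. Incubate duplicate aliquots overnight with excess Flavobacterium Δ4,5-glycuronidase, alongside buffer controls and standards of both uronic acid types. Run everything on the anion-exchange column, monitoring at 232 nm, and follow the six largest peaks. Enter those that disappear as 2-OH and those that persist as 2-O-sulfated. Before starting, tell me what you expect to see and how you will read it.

I expect most of the absorbance to survive. The glycuronidase removes an unsulfated Δ4,5-uronate, destroying the 232 nm chromophore, while a 2-O-sulfate blocks it. The largest peak should be ΔUA2S-GlcNS6S, with substantial ΔUA2S-GlcNS because bovine intestinal heparin is relatively low in 6-O-sulfate, and both should persist. ΔUA-GlcNS6S, ΔUA-GlcNS and ΔUA-GlcNAc should disappear. I am less sure which minor species will rank sixth.

Could a peak persist for another reason? The enzyme is suited to the 1→4-linked unsaturated disaccharides that heparinases release, and those are exactly what I am giving it. Resistant tetrasaccharides around 3-O-sulfated sites would be harder to interpret, but P-10 puts them in an earlier pool. Phosphate at pH 7.0 is a reasonable medium, and excess enzyme overnight should overcome rate differences caused by glucosamine substitution. An inactive preparation would leave my 2-OH standard standing.

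False disappearance is the opposite risk. Contaminating 2-O-sulfatase could expose sulfated disaccharides to the glycuronidase, but it would also consume the 2-O-sulfated standard. Chemical breakdown is unlikely at neutral pH and would appear in the buffer controls. The lyases have already erased the distinction between iduronic and glucuronic acid, but they leave the 2-O-sulfate in place, and that is all I have been asked to assign.

I will run the procedure as written. Provided the 2-OH standard disappears, the sulfated standard persists and the duplicates agree, I will compare each of the six peaks with its buffer control, entering those lost as 2-OH and those retained as 2-O-sulfated.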